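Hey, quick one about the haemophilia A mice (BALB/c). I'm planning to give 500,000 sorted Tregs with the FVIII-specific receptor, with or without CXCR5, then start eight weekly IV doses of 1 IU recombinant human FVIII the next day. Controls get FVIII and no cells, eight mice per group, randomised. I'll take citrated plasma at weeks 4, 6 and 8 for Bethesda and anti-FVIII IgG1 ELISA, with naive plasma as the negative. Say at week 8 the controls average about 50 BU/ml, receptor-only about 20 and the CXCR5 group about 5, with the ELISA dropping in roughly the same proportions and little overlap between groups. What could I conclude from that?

Let's put the two readouts side by side. The ELISA sees only IgG1, so could we be mistaking a switch to IgG2a or IgG2b for suppression? If so, IgG1 would fall while inhibitory activity stayed high, because Bethesda measures neutralisation regardless of subclass. We have both falling together, about 2.5-fold and tenfold. IgG1 is also normally a major part of this response in BALB/c mice. Some non-neutralising antibody of another subclass could remain, but that wouldn't undo the inhibitor result.

Could leftover injected FVIII mask antibodies? Its half-life in mice is hours, and every group gets the same small dose, so it can't plausibly turn 50 BU/ml into 5.

So we can conclude that the engineered Tregs suppress inhibitor formation and anti-FVIII IgG1 through week 8, and that adding CXCR5 improves suppression about fourfold over the receptor alone, roughly 90% versus 60% below controls. At 5 BU/ml, we still have a meaningful inhibitor, so this is partial prevention. Claims about follicular homing, dependence on receptor specificity, lasting tolerance or reversal of established inhibitors would need separate experiments.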